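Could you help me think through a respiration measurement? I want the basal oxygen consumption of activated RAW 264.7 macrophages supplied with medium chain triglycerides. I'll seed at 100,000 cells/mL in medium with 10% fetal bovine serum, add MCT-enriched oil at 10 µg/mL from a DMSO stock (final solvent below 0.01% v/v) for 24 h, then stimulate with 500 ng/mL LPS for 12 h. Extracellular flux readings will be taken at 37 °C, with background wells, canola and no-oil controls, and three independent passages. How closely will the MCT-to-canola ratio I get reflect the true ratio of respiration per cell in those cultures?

An extracellular flux analyser measures oxygen depletion above the monolayer, so each reading is respiration per cell multiplied by the number of living cells. Could either oil kill enough cells to skew that? It is very unlikely. Even fully hydrolysed, 10 µg/mL of MCT yields only roughly 60 µM fatty acid, which is well tolerated in 10% serum, and your DMSO is at least tenfold below the routinely used 0.1%. Both oil groups also share any losses caused by LPS.

Your ratio should therefore track the true per-cell ratio closely, within ordinary well and passage scatter of roughly 10–20%. Subtract background, normalise to cell counts as usual, and calculate the ratio within each passage.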